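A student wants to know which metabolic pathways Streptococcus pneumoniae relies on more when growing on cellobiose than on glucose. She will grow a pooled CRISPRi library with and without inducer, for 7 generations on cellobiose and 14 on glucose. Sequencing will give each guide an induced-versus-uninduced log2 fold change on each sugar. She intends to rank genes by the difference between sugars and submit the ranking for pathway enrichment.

Grow both cultures for equal generations, with the same handling, before ranking anything.

**1. Why can't she just divide by 7 and 14?**

In pooled pneumococcal CRISPRi, log2 fold changes do not scale linearly between conditions of those lengths. Genes in a pathway often have similar knockdown effects, so leftover distortion could move them together and mimic enrichment.

**2. What if the schedule is fixed?**

She should plot 14-generation against 7-generation values, marking guides with almost no reads. A straight line of slope near two permits division. If only the marked guides bend away, she treats those as bounds and scales the others. Any other pattern calls for harvesting one medium at both durations, handled alike.

**3. How does that control decide the ranking?**

If the mismatch disappears, medium or handling is suspect, and she should preserve the difference. If it remains, she reruns with equal generations or tries cyclic LOESS, which aligns samples along smooth curves but can erase real global differences. She reports a correction-dependent pathway only after confirming its leading genes with individual mutants.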